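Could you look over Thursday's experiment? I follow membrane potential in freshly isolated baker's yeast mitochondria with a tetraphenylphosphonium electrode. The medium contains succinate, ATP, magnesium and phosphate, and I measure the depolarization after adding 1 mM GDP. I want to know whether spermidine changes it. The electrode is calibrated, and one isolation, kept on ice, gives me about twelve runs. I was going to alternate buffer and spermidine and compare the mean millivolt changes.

Spend your first run on untreated mitochondria, and decide now to report it separately. GDP depolarizes the membrane because nucleoside diphosphate kinase generates ADP for phosphorylation. That response can be around 20 mV in the first run, then only about 4 mV for hours afterward. With your schedule, buffer would receive the single large value, and spermidine would look inhibitory even if it did nothing. Reversing the order would just hand that value to spermidine.

Add ATP before succinate to steady the baseline, and note the time since isolation for every run. Begin buffer runs 15–30 minutes after the opening one, taking each response as the potential before GDP minus the potential after it. When two in succession agree within your electrode's repeatability, run buffer, spermidine, spermidine, buffer. Average only runs from such blocks, and close with an extra buffer run to check stability.

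A few millivolts is a small signal, so let the scatter tell you whether twelve runs are enough. This behavior is documented for just one wild-type strain in one laboratory, which is another reason to see your own responses level off before comparing anything.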